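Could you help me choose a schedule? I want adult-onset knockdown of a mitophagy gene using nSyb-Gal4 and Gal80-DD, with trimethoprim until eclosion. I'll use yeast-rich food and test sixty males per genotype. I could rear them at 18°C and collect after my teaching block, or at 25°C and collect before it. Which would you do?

Both schedules trust one protein to keep another completely quiet. An inhibited protein is still there, though, and a fraction of its activity can accomplish plenty. Fibroblasts whose damage regulator p53 is restrained by large T protein can still induce its targets under severe DNA damage, probably because some breaks free. In your flies, escaping Gal4 would start RNAi in developing neurons, exaggerating the apparent harm of adult knockdown.

Take the slower schedule. This particular driver stays substantially active on trimethoprim at 25°C, whereas 1 mM trimethoprim at 18°C strongly reduces the leak. Move flies to plain food at 25°C as they eclose. Check that they climb like controls on day 1, and score mitophagy itself in larvae and new adults, as reporters and eclosion counts can be falsely reassuring.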